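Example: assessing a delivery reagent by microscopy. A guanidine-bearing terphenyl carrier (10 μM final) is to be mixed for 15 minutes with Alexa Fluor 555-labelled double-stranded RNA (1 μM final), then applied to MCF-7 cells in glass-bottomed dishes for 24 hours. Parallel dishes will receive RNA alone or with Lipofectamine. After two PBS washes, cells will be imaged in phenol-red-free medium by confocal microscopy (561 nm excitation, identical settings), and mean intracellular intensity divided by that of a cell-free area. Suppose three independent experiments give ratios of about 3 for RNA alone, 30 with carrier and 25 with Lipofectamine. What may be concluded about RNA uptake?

My first question is whether the fluorescence is really inside the cells. Cationic complexes can stick to membranes and survive PBS washes. However, confocal sections through the cell body should separate a surface rim from the interior, and surface signal would have to supply most of the measured intensity to erase a tenfold difference. After 24 hours of opportunity for endocytosis, I find that unlikely.

Could the carrier itself be glowing? A simple terphenyl absorbs in the ultraviolet, so I expect negligible excitation at 561 nm.

I also have to remember that I am following the label, and some RNA may degrade over a day. But the RNA-alone dishes experience the same medium and give only 3, so uptake of liberated dye is a poor explanation for 30.

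I would conclude that the carrier substantially increases uptake of labelled RNA into MCF-7 cells, giving roughly ten times the signal of RNA alone and about the same as Lipofectamine. I would not rank the reagents on 30 versus 25, since packing and background can shift intensities that much. Whether intact RNA escapes endosomes and functions is a separate question, requiring something like a knockdown assay.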